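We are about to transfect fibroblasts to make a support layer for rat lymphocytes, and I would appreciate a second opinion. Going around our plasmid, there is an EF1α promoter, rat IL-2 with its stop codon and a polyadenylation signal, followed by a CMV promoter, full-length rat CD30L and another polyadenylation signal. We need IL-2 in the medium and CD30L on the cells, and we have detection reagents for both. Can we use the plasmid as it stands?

Yes, go ahead. I would suggest moving a type II ligand such as CD30L forward if it followed a secreted protein in a single 2A-linked reading frame, where surface expression can collapse despite normal secretion.

Your genes each have a promoter and a polyadenylation signal, so they are translated from separate messages and that concern does not apply. Transfect by your normal protocol and include a mock control. After roughly two days, confirm CD30L by flow cytometry on intact cells and IL-2 by ELISA, then add your lymphocytes.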